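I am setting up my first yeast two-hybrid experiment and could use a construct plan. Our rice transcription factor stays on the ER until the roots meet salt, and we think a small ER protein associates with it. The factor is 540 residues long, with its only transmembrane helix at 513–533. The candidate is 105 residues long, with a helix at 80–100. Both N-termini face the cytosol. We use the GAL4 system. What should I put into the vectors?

Use residues 1–540 and 1–105 for your principal test, with natural stop codons and GAL4 domains attached at the N-termini. Although the readout is nuclear, membrane-anchored pairs can activate it specifically, and the customary soluble fragments can lose the interaction altogether. Build 1–512 and 1–79 for comparison. Run all four long and short pairings, then exchange bait and prey. Check each against empty vector and an unrelated tail-anchored ER protein. This advice rests on few examples, so see whether your pair depends on its anchors, and blot the short fusions before trusting their failure to grow.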